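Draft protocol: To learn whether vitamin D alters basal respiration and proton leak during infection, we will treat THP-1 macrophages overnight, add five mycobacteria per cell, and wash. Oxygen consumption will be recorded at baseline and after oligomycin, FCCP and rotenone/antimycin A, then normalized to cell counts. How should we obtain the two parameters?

Comments: Both come from early readings, yet the only background on offer comes after every injection. A late blank can stand in for an early one only if the intervening treatments leave it unchanged.

In heavily infected macrophages, FCCP followed by the inhibitors can lift oxygen consumption even above baseline, probably through an oxidative burst. Subtracting that rate makes both parameters too low, or negative, and any effect of vitamin D on the rise would look mitochondrial. The background must come from matched wells that never receive FCCP.

1. Split every condition, including uninfected controls, into two arms of at least six wells on one plate.
2. Replace FCCP with vehicle in one arm, keeping the timing identical.
3. Average that arm's minimum normalized rates after rotenone/antimycin A, separately for each condition.
4. Subtract this from the last baseline reading for basal respiration, and from the oligomycin minimum for leak.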